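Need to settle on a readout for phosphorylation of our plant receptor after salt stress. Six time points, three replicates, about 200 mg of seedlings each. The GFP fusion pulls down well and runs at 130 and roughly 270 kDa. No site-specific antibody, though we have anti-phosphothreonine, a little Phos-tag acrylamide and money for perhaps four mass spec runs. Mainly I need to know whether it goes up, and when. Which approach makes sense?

I'd use GFP pulldowns blotted with anti-phosphothreonine, saving mass spec for confirmation. Phos-tag shifts are hard to resolve at 130 kDa, and optimizing could exhaust your supply.

1. Pilot untreated and salt-treated spare seedlings, including a lambda phosphatase-treated pulldown to confirm specificity.
2. Unless you know the kinetics, try 0, 5, 15, 30, 60 and 120 minutes. Include mock treatments, since handling alone activates kinases, and freeze immediately.
3. Grind each sample frozen and extract in about 0.5 mL of your usual buffer with protease and phosphatase inhibitors. Elute at 65 to 70 °C for 10 minutes, as boiling can aggregate receptors.
4. Run each complete replicate on one 7.5% gel, block with BSA and divide phosphothreonine by GFP signal. Quantify both bands separately, since the 270 may be a dimer with different phosphorylation. If it shows strong GFP but no phosphothreonine in the pilot, it might be hiding the epitope, so incubate a portion longer in reducing 2× SDS buffer and probe any released monomer.
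5. Spend the four runs on two baseline and two peak samples, pooling extra seedlings. These can identify sites, but will give only rough quantification.

A flat pilot doesn't exclude a response, because the antibody misses serines and some threonines. In that case, try 25 µM Phos-tag in a 5 to 6% gel, washing with EDTA before transfer and blotting for GFP. If that also fails, use mass spec at baseline and your best-guess time point.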